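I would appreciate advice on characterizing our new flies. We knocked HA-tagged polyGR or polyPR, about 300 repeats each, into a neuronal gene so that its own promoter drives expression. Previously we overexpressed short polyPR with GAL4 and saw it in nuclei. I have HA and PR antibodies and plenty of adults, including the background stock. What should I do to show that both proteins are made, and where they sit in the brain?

Treat those as separate questions, and answer the first with head extracts. In knock-in mice, long polyPR can be missed by both kinds of antibody while identically tagged polyGR is obvious. That evidence is slim and may not transfer to flies, but your GAL4 images cannot rule the problem out.

Begin with quantitative RT-PCR on sequence common to both inserts. Pair a tag primer with one spanning an upstream exon junction, avoiding the repeat. Compute 2^(−ΔΔCt) using a housekeeping gene, with the GR stock as calibrator.

The protein assay matters most. Grind unfixed heads in RIPA with 2% SDS, sonicate, and spin for 20 minutes at 13,000g at room temperature. Test supernatants in a sensitive sandwich immunoassay for each repeat, against background flies and the other knock-in. Do not compare PR and GR amounts without calibration.

Then try both antibodies on brain sections, measuring localization only above background. Two blank stains can share one cause, which is too little accessible epitope. If extracts are positive anyway, say that polyPR is made but could not be localized, and carry on phenotyping. If extracts are also negative, check assay sensitivity and repeat integrity.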